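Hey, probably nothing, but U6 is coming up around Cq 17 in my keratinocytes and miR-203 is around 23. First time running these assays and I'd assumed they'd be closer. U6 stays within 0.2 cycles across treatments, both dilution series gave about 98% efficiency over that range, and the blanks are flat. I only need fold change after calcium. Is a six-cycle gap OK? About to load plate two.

Yes, a six-cycle gap is fine, so go ahead and load plate two. U6 is very abundant and usually comes up well before a microRNA. The gap cancels in the ΔΔCq calculation, and you've already checked what matters: a stable reference, matched efficiencies and clean blanks.

Keep each assay's threshold the same across plates, and run calcium samples alongside their untreated controls. If a comparison spans both plates, include a cDNA from plate one as a calibrator.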